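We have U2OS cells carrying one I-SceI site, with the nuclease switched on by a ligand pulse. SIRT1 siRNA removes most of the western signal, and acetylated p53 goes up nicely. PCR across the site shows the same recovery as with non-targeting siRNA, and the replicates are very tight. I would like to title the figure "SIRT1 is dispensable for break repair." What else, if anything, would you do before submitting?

First find out whether SIRT1 still reaches the break. Your western and p53 result describe the whole cell, and a small surviving pool may be enough to supply one site. Recruitment could be only reduced or delayed, however tight your repair replicates are.

1. Transfect SIRT1 and non-targeting siRNAs identically. Choose sampling times from the non-targeting cells, because transfection may shift recruitment.

2. Harvest before the pulse, at its end, and throughout repair, for example 4, 16, and 24 hours later. Split each harvest for chromatin, western, and repair PCR. Keep the late samples, since an early absence can hide a late arrival.

3. Perform ChIP for SIRT1, its substrate mark H4K16ac, total histone, and IgG, with the same antibodies in both groups. Amplify beside the cut so that broken molecules count, and also at a distant locus.

4. Convert signals to percent input. At each time, calculate residual occupancy as (knockdown SIRT1 − knockdown IgG) / (control SIRT1 − control IgG), provided the control is clearly above background. Compare with uncut cells to identify recruitment, normalize H4K16ac to total histone, and confirm comparable cutting.

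5. Read occupancy and acetylation together. Effective depletion should leave SIRT1 near background and H4K16ac elevated throughout repair. Late SIRT1 accumulation with falling acetylation suggests residual activity, although it does not prove that this activity drove repair.

The evidence for this concern is semiquantitative and comes from one engineered locus, so there is no established safe level of knockdown. Your own time course has to decide.

If SIRT1 still arrives, report unchanged repair at the depletion achieved and leave the requirement open. Then use a knockout, degron, or catalytic inhibitor and repeat the local measurements. Losing another outcome, such as DNMT3B recruitment, would not show that depletion sufficed to test repair. Keep your title only if repair stays normal while local SIRT1 function is demonstrably suppressed.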